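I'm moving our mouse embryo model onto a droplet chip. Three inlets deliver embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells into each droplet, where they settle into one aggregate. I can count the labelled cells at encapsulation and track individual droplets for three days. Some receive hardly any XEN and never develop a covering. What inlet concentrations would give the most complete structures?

The usual fix is to raise the concentration until almost no droplet is short of cells, but that pushes many droplets into XEN excess. Because XEN has the stronger hold on ES, about ten cells can surround it and leave TS locked out. About five allow TS to attach before the covering closes.

Set each concentration to the desired count divided by droplet volume, correcting for dilution where the streams merge. Aim for six ES, thirteen TS and four or five XEN, then vary only the XEN average from three to ten.

Use your loading counts to group droplets by actual XEN number, comparing those with similar ES and TS counts. Look for premature enclosure of ES at day 1, which later culture is unlikely to undo. Partial coverage then is expected. At day 3, require an ES–TS interface and XEN around both. Choose the concentration that maximises this fraction, accepting some uncovered aggregates.

These figures are rough microwell estimates, and findings vary between groups. Check where the limit falls in your droplets.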